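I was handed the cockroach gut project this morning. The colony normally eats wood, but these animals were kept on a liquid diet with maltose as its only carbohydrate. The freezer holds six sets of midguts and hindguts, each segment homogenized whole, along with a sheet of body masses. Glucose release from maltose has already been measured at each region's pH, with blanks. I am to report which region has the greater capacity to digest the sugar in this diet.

My first question is whether the enzymes in these tubes could have met the food in a living animal. If the food were wood, I would doubt it. Particles stay inside the midgut's peritrophic membrane, so grinding up a segment credits it with epithelial enzymes that probably never touch them. I would then need fresh dissections, with contents and wall assayed apart.

But the food here is maltose. It is small and dissolved, and it passes through that membrane to the epithelial surface. Maltase on the wall is therefore part of the capacity I was asked about, and leaving it out would undercount the midgut. The existing homogenates will do.

I will take each blank-corrected glucose rate, halve it because one maltose yields two glucose molecules, multiply by homogenate volume over assayed volume, and divide by body mass. Then I will compare midgut with hindgut within each set and report the mean difference with its confidence interval. I will call the result capacity, since actual digestion also depends on how long the meal stays in each region.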